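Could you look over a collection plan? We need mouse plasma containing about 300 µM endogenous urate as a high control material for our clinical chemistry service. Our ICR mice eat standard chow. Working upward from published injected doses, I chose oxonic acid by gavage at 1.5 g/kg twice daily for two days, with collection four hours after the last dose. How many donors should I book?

Hold the booking, because that pool may resemble plasma from saline-treated mice. This schedule appears to inhibit uricase incompletely, and even adding 1.5 g/kg inosine per dose gives only about 120 µM. Seven days of oral potassium oxonate alone at 250 mg/kg daily can raise urate in Kunming mice, but with kidney injury and no assurance of reaching your target.

Laboratories get mixed results, so replace the extrapolation from injections with a pilot. Compare saline, inhibitor, inosine and both at one, two, four and eight hours. If nothing approaches 300 µM, consider spiked plasma.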